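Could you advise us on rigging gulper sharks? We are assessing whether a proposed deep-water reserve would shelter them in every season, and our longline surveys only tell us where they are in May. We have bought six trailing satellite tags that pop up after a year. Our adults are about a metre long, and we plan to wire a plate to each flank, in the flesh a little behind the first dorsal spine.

Plan to seat the plates further forward, with the front wire crossing the cartilaginous base of that spine. Flesh alone lets wires migrate, and spurdog rigged that way can lose their tags at about six or seven months.

Start with a dead gulper of similar length to confirm the cartilage's position and a safe path. Then needle through it from side to side, clear of the hard spine and vertebrae, leaving the rear wire in muscle. Support is thin even in spurdog, and gulpers are untested. Early tags recovered with plates and harness would suggest pull-through.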